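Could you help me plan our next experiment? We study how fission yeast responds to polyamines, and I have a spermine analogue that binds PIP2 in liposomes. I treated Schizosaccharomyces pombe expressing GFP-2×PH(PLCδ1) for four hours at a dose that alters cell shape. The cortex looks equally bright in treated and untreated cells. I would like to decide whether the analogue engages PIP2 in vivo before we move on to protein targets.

This reporter binds PIP2 tightly and probably shields the lipid it occupies, so at normal PIP2 levels it can stay put through hours of exposure to an active binder. Your images therefore leave the question open. Lower PIP2 partway and ask again.

1. Inducibly express myristoylated mammalian PI3K p110α, which converts PIP2 to PIP3. Build a kinase-dead control too.
2. Adjust induction until the enzyme alone gives intermediate labeling. This matters most, because severe depletion, as expected with CAAX-anchored p110α, leaves little to displace.
3. Image both strains with and without analogue, scoring over 100 cells per group in at least three experiments.
4. For each strain, subtract the treated percentage of membrane-labeled cells from the untreated percentage. Sequestration predicts a larger drop with active enzyme.
5. Test whether a tolerated dose inhibits growth more with the milder, soluble p110α than with its kinase-dead control.

The approach rests on neomycin in budding yeast, so try neomycin alongside to check that it transfers. Measure total PIP2 to distinguish sequestration from depletion.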